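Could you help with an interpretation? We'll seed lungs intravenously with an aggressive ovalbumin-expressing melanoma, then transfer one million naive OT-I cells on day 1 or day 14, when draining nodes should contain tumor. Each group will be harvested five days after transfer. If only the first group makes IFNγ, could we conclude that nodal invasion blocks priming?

Unequal exposure time would be most reviewers' objection, but your fixed harvest interval answers it.

My concern is that your reference group alone sits next to the procedure that starts the experiment. If that procedure briefly boosts a response, its fading looks like later inhibition. Dying injected cells probably supply such a boost, so you could blame invasion for a loss that precedes it.

Even small, nonprogressing nodules can trigger CD8 cells in uninvaded nodes without making many IFNγ producers. Not every lab finds this, so test it. Add a day 7 transfer, a noninvasive line and unchallenged recipients, with parallel mice for CD69 at 24 hours. Check nodes by quantitative PCR for a tumor transcript on both transfer and harvest days, because invasion can occur mid-assay. If CD69 rises but IFNγ stays low in nodes that remain clear, invasion isn't required.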